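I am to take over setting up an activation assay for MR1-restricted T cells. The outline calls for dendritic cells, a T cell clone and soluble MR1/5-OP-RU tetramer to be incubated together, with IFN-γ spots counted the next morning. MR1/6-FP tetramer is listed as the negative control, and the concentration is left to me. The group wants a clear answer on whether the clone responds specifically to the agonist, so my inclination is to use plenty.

Using plenty could cost me my negative control. MR1/6-FP tetramer leaves T cells quiet when it is stuck to a plate, but large amounts given to dendritic cells bring on IFN-γ. The basis is slim, one clone and no measured effect size, so I need to see what my own cells do.

I'll put my clone and dendritic cells together and run 6-FP from the highest dose I might use down through every candidate dose. Each gets a partner with equal 5-OP-RU tetramer, and reagent-free wells give me the baseline. The agonist is half-maximal at around 0.2 to 1 pM with dendritic cells, so the series should reach that low. If the control lifts at the top, I'll move both tetramers down together.

Is moving down certain to work? No. It is the sensible first attempt, but it hasn't been proven as a fix, and there is no known cutoff. I will therefore fix the working dose only after my own plate shows 5-OP-RU stimulating while the same amount of 6-FP sits at baseline.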